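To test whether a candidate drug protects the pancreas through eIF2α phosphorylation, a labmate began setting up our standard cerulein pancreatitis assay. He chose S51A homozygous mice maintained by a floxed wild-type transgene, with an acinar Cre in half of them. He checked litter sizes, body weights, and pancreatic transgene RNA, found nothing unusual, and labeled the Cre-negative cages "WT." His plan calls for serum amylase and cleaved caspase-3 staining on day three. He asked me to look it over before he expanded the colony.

The "WT" label is the main thing to change. These mice have no endogenous wild-type allele and should be handled as possible hypomorphs. They still make S51A protein, and even a great surplus of transgene RNA may add only a minority of normal protein. Animals like this can grow up healthy and then die from ER stress that heterozygotes tolerate. If the pathway is already weak in his reference group, deleting the transgene will change less than it should, and he could wrongly dismiss its role in the drug's action.

First, he should expand the colony to produce transgene-positive heterozygotes alongside the homozygotes, with Cre present and absent in each. Heterozygous littermates lacking Cre become the standard of comparison, while the former "WT" mice form a distinct experimental group.

Second, he should measure eIF2α protein in the pancreas itself. Dividing by the amount in mice without the transgene gives R, and (R − 1)/R estimates how much is normal. An R of 1.25, for instance, would imply a fifth, where a heterozygote nominally has half. The arithmetic takes mutant abundance as fixed, so phosphorylation and CHOP responses to stress must back it up.

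Third, a few mice of each genotype should go through all three days under close observation and humane stopping rules, with amylase, TUNEL, and cleaved caspase-3 as readouts. Incomplete rescue can look convincing early on.

Fourth, tissue collection should precede deterioration in the most susceptible mice. If that comes before day three, he must either collect sooner or pilot a gentler cerulein regimen.

Finally, the rescued homozygotes can return to control duty only after matching heterozygotes on signaling, tissue damage, and survival.

This kind of failure is thinly documented, in liver, and protein shortage is an inferred explanation. His mice may cope with cerulein, and they may still suit unstressed work.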